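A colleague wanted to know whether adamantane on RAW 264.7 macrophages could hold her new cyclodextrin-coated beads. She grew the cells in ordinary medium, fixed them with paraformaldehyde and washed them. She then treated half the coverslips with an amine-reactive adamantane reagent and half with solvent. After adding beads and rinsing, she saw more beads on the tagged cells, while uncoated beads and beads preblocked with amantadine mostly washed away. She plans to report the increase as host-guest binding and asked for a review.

Her interpretation is sound. Comparing tagged with untagged macrophages becomes misleading when living cells have time to respond to adamantane. RAW 264.7 cells grown for two days in 400 µM Ac4ManNAda, for example, gain CD11b and reach roughly the CD86 and F-actin levels induced by lipopolysaccharide, all without cyclodextrin. Extra capture can then come from activation, and tag-only and sugar-only controls are needed.

Her cells, however, were fixed before they met any adamantane. They could not make more integrin, rebuild their actin or engulf a bead, and both sets of coverslips had the same history while alive. Activation markers and cultures treated with free tag or sugar would add nothing here.

She should go ahead with the usual calculation. For each independent preparation, she should subtract mean beads per solvent-treated cell from mean beads per tagged cell, then report the average difference with its uncertainty. Her uncoated and preblocked beads already address ordinary sticking to a chemically altered surface, so they belong in the same figure.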